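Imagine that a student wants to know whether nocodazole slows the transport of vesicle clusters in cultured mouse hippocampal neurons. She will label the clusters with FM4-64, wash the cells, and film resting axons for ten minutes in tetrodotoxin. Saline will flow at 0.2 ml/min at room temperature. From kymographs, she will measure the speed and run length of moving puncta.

**Question 1. When can saline perfusion be inadequate in an FM4-64 experiment?**

It can be inadequate when the rate of dye loss stands in for exocytosis. During 20 Hz trains in these neurons, FM4-64 destains faster with the scavenger Captisol, so clearance may limit the decay in saline alone. This is a qualitative finding on which labs diverge. Anyone timing destaining should check it by running FM4-64 and FM2-10, each with and without 1 mM Captisol.

**Question 2. Does that concern affect the student's measurement?**

It does not. Her axons are unstimulated, and she is following the positions of puncta whose dye remains inside vesicles. Speed is distance divided by time, and it does not depend on how quickly dye would leave a membrane after fusion.

**Question 3. How should she proceed?**

She needs neither a second dye nor a scavenger during filming. She should wash off surface dye as usual, record both groups at the same frame rate in ordinary saline, and compare speeds and run lengths directly from the kymographs.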